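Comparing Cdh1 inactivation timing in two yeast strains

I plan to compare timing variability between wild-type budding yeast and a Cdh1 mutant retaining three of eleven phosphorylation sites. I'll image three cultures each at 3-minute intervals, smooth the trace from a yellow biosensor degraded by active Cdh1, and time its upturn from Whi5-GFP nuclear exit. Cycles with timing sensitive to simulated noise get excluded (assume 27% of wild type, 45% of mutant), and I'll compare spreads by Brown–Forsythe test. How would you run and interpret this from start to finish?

My first thought is about losing 27% of one strain's cycles and 45% of the other's. Could that manufacture a difference? The filter selects on how well an upturn can be located, which depends mainly on brightness and curvature, so it biases the spread only insofar as those track timing. In the severe case where it removed only the tails of identical normal distributions, the mutant's standard deviation would come out roughly 30% below the wild type's. I would expect much less in practice. The likely direction also matters: losing slow, ambiguous upturns should narrow the mutant's distribution, hiding extra variability. Inflating it would require preferentially discarding typically timed cycles, which seems unlikely.

I also wonder whether shallower mutant upturns simply carry more measurement error. Three-minute sampling contributes only about a minute, and fitting perhaps a few more. Since variances add, raising the error from 2 to 4 minutes would move a true 10-minute standard deviation from 10.2 to 10.8. That matters only for a small difference, and the filter helps limit it.

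I would therefore run it as planned. I'd image both strains under identical conditions, fix the smoothing and exclusion rules beforehand, and measure each upturn from Whi5 exit, keeping mothers and daughters separate. I'd report the excluded fractions, noting cycles with no detectable degradation or upturn separately, then apply Brown–Forsythe and give the ratio of spreads for each culture. Repeating the calculation with looser and stricter cutoffs would show whether the filter matters.

I would read a clearly broader mutant distribution as real, and probably conservative, evidence that the full set of phosphorylation sites makes Cdh1 inactivation more reliably timed. That is the likelier direction of any difference. An equal or narrower spread would describe only the scorable cycles, and would not establish that the mutant is equally precise.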